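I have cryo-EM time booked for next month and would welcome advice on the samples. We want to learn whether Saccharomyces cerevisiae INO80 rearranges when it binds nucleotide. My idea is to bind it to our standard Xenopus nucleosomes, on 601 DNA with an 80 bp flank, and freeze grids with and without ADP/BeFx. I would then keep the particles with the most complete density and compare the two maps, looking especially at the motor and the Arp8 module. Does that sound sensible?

Change the nucleosomes before you freeze anything. With Xenopus histones, the complex looks unchanged by ADP/BeFx, so your two maps would suggest that nucleotide does nothing. With yeast histones, the analog closes the ATPase lobes and leaves most particles without Arp8 module density.

Make your octamer from yeast H2A, H2B and H3. Your existing Xenopus H4 will serve as the fourth histone. Keep the same DNA, and prepare both sets of grids from one nucleosome batch, so that nucleotide is the only difference between them.

Your particle selection also needs to change. Keeping only the most complete complexes would throw away part of the response you are looking for. Judge quality by the nucleosome and the rest of INO80, then classify the good particles by whether Arp8 density is present. Retain both classes.

For each dataset, divide the number of good particles lacking Arp8 density by the total number of good particles. Report those two fractions alongside a comparison of the ATPase lobes with and without ADP/BeFx.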